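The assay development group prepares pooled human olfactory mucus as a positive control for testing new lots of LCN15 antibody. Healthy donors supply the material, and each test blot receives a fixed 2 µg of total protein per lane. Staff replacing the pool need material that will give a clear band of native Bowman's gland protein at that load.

1. Choose head-down lavage. Cleft sponges yield concentrated protein, but even with endoscopic placement it is roughly tenfold poorer in LCN15, probably because respiratory mucus dominates.
2. With the donor kneeling, forehead on the floor, instill 1 mL of 37°C saline into one nostril. Allow one minute for pooling in the cleft.
3. Collect the outflow on standing, snap-freeze it and keep it at −80°C to limit degradation.
4. Because supporting evidence is sparse, verify before pooling donations that LCN15 per unit protein greatly exceeds that of respiratory mucus.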